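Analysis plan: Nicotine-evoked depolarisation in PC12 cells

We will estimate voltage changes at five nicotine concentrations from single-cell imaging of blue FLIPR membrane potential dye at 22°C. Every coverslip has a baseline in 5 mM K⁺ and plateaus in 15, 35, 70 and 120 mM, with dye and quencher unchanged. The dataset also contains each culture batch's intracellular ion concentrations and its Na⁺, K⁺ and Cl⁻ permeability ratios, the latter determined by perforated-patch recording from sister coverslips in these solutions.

Step voltages will be calculated with the standard Goldman-Hodgkin-Katz (GHK) equation.

GHK calibration can mislead when permeabilities are taken from other cells. If the Na⁺ and Cl⁻ contributions are too large, the steps appear to cover fewer millivolts than they really do, and all responses are underestimated. That circumstance would favour a Nernst fit above 10 mM K⁺, provided K⁺ dominated the potential. Here the ratios were measured for each batch in the calibration solutions, so GHK is appropriate and needs no correction.

For each coverslip, we will subtract background, normalise the plateaus to baseline and regress ln(F/F0) on calculated voltage, with an intercept. After confirming linearity, we will use the slope, s, to convert nicotine responses as ΔV = ln(F/F0)/s. The dye's apparent charge, z = −25.4 mV × s, will be tabulated as routine quality control alongside the approximate reference value of −0.7.

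We will report the mean sustained voltage change at each nicotine concentration, treating culture batch as the unit of replication.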